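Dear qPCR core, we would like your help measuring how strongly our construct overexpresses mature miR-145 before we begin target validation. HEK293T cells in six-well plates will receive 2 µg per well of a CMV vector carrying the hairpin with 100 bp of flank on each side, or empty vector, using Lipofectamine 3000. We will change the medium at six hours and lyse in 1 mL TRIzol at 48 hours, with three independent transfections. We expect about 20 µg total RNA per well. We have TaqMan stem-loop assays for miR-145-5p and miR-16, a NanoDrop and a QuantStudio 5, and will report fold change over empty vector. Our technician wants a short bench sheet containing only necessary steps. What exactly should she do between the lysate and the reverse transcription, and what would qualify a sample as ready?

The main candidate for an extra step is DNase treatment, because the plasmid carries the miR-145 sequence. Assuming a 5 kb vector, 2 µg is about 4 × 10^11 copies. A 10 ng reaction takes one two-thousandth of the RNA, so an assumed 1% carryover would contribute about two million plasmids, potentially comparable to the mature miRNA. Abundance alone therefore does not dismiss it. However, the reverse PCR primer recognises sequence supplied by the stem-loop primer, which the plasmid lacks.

That protects the measurement only if the stem-loop primer never gets extended on plasmid. The two share a tube with reverse transcriptase, which can copy DNA, and the plasmid contains the primer's short target. False signal is therefore possible, although its efficiency cannot be calculated from this. Only experiment supplies the answer, which, on the little evidence available, is that hairpin-encoding plasmid registers strongly as mature miRNA, mostly in a way that no-RT controls miss. Every sample needs DNase.

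The technician should separate phases with 200 µL chloroform, precipitate the aqueous layer with 500 µL isopropanol, wash with 75% ethanol and dissolve in 50 µL water. She should digest 5 µg in 20 µL with 4 units of DNase I, buffer and 40 units of RNase inhibitor for one hour at 37 °C, add EDTA to 5 mM, heat for ten minutes at 75 °C and chill. In the first batch, she should also reverse transcribe plasmid alone, with and without digestion, to show both the false signal and its removal.

Once that control confirms digestion, a treated sample is ready after a fresh NanoDrop reading and dilution to 2 ng/µL, giving 10 ng in 5 µL per reaction.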